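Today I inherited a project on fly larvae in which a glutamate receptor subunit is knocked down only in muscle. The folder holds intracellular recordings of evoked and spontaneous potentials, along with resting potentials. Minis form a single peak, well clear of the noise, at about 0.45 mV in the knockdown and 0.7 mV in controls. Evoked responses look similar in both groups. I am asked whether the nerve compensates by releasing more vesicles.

Can I treat a mini as one vesicle? I would doubt it at a hyperexcitable terminal with enlarged minis, where I would need the first evoked peak in low calcium instead. Here the manipulation is in the muscle and the minis have shrunk, as expected with fewer receptors. The usual ratio applies. For each cell I will calculate m = V/[q(1 − V/D)], where V is the mean evoked amplitude, q is that cell's mean mini and D is reversal minus resting potential. A higher m in the knockdown would indicate compensation.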